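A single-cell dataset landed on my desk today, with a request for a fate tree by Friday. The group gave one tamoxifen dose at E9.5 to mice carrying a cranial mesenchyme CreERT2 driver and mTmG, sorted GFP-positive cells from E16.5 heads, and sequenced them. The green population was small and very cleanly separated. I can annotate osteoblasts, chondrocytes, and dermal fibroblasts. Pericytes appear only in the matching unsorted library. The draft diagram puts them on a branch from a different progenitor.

What had to happen for a cell to enter the sorted library? Its ancestor had to express the driver and also recombine this particular reporter during the pulse. A clean gate only tells me that recombined cells are bright. Reporters at Rosa26 can differ in yield by an order of magnitude or more, and a poor one can lose a fate while displaying others clearly. Deeper sequencing cannot recover cells that the sorter discarded.

So the tree needs a reporter comparison first.

1. I will ask for driver heterozygotes to be crossed to R26R-EYFP/mTmG mice and dosed as before, with some pregnancies left untreated to check leak.
2. In each of several litters, I will measure labeled cells per live cell and calculate the EYFP fraction divided by the mTmG fraction. The ratio can vary widely, so I will keep litters separate.
3. If we can breed embryos with both alleles, I will repeat the measurement there, using spectral cytometry to distinguish YFP from GFP.
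4. We will sort and sequence from each single-reporter genotype. For each, I will divide labeled pericytes by all labeled cells, and I will build the catalog from the reporter that recombines more readily.
5. I will look for sparse clusters in thick confocal sections stained with anti-GFP. These must be single-reporter samples, because the antibody binds both proteins.
6. I will verify candidate pericytes by PDGFRβ, NG2, and their position on vessels, and check where the driver is expressed at E9.5.

The case for EYFP rests on limited work with Wnt2-CreERT2, so I cannot assume it wins here or rescale our counts with a ratio. Even the better reporter will give only a minimum contribution.

Friday's diagram will lose the separate branch. I will mark pericytes as not detected among labeled cells, with their origin unresolved.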